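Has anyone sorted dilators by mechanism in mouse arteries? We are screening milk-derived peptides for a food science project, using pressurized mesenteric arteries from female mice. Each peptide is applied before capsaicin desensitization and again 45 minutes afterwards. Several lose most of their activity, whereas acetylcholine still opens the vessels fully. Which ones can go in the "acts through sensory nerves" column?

The customary rule counts anything lost after capsaicin as neural provided acetylcholine still works, but it can misclassify dilators that need endothelial nitric oxide (NO). Capsaicin liberates the neuropeptide CGRP, which can almost silence stimulated NO synthesis within an hour. Prostanoids and hyperpolarization sustain the acetylcholine response regardless. This is known from one laboratory's male rat mesenteries, so your mice need their own check.

Start with the rat conditions in spare segments, before and 45 minutes after capsaicin or vehicle. Add 10 µM indomethacin 15 minutes ahead and keep it present. Constrict with 70 mM KCl in place of equimolar sodium, then apply 100 nM acetylcholine for one minute. Diminished dilation with an intact response to SNAP (300 nM, two minutes) reveals an endothelial deficit.

Rescreen your hits at matched phenylephrine tone with indomethacin plus 100 µM nitro-L-arginine, given for at least 45 minutes. Peptides that still dilate more after vehicle than after capsaicin are neural candidates, which you can corroborate with 300 nM CGRP(8–37) in untreated arteries. Label the others "capsaicin-sensitive", since NO alone, or nerves and NO in series, could explain them.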